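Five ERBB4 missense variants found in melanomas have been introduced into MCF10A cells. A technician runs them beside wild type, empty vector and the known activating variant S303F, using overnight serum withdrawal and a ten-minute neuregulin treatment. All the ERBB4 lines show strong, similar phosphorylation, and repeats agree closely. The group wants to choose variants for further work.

An activating ERBB4 variant can equal wild type after a brief ligand pulse yet exceed it after days of EGF deprivation.

**1. Can any of the five be dropped?**

No. Even S303F resembled wild type, so this experiment could not distinguish activating variants. Close repeats show only precision. All five stay undetermined.

**2. What should the technician change?**

He should harvest cells under the conditions used to assess growth. One day after sparse plating of early-passage lines, controls included, he washes them into EGF-free medium with 10% serum and the remaining supplements. Paired wells receive either no ligand or continuous neuregulin-1β at 50 ng/mL and are fed together. After eight days, he blots for phosphorylated ERBB4, total ERBB4 and a loading control.

**3. Which variants then qualify?**

Those whose phospho/total ratio reproducibly surpasses wild type's in the same medium qualify, especially if they also grow more. Evidence for the timing is limited, so he must confirm that S303F now separates. Remaining negatives need another model, such as Ba/F3 cells deprived of IL3.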